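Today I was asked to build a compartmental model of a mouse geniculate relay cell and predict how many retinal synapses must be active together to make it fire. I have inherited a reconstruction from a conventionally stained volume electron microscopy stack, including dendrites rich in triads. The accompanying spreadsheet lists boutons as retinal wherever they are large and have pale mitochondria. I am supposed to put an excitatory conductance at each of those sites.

My prediction depends on that retinal column, and appearance alone cannot establish it. F2 boutons, the dendritic terminals of interneurons, reach similar volumes and sometimes have pale mitochondria. Each one I accept would turn an inhibitory site into an excitatory one. Triads are where I should expect the most trouble.

Before simulating, I will reopen the images and collect all pale or ambiguous boutons, including small ones. I will look over each complete surface, and reassign any that receives a synapse as well as making one to F2. The rest I will follow backward. A dendrite bearing presynaptic sites means an interneuron, and an axon with pale mitochondria throughout supports a retinal assignment. Anything I cannot follow stays unresolved.

Then I will run the model twice, first with only the passing boutons as putative retinal sites and then with the unresolved ones added.

Not every lab finds this confusion, so I will also score confirmed interneuron terminals blind to learn how retinal they look with our stain.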